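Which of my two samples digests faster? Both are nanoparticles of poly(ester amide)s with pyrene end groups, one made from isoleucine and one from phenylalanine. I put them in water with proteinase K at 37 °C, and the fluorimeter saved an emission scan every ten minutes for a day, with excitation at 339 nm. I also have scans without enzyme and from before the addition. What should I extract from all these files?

Extract the time at which I(387)/I(376) is highest. Calculate that ratio for every scan, subtract the pre-enzyme value, and check that the controls stay flat. The sample with the earlier maximum digests faster.

Expect an upward curve, from roughly 0.61 to 0.67–0.69. The familiar drop on release from a hydrophobic core does not apply, because the label's surroundings are water-like from the outset. Avoid comparing just the last scans, since both ratios may have drifted back to around 0.65. That decline is not recovery, and the maximum comes before digestion finishes.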